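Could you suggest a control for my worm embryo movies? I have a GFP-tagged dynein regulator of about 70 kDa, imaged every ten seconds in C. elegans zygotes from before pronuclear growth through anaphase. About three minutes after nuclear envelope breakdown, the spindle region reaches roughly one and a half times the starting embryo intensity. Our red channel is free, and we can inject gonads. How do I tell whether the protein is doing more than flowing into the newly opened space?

Most people would inject a 70 kDa dextran and divide by its signal. Unfortunately, dextran itself collects in the spindle region after breakdown. If it also rose one and a half times, your effect would vanish. Other sizes collect on much the same schedule, so change the polymer.

1. Inject nonreactive rhodamine-labeled polyethylene glycol (PEG), and wait at least three hours. PEG is bulky for its mass, so try 20–40 kDa.
2. Test it alone, since the evidence that PEG stays passive is thin. It should remain outside intact pronuclei, then reach about the cytoplasmic level. Compare that final level with free GFP in other embryos, and replace the dye or polymer if it overshoots.
3. Align your movies by tracer entry and mask the centrosomes. In each channel, calculate N as spindle intensity divided by mean embryo intensity before pronuclear growth.
4. Once PEG levels off, calculate E = N_protein/N_PEG.

Values above one support enrichment, though not necessarily specific binding. The size and division are untested suggestions, so show both N and E, and recheck the tracer if they differ much.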